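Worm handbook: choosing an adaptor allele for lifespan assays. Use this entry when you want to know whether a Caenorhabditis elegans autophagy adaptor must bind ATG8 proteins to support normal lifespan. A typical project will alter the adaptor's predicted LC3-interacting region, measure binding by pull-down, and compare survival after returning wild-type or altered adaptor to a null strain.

1. Make two alleles. Number the motif's aromatic residue 0, put alanines at 0 and +3 in one, and delete −1 through +8 in the other. With LMX1B overexpressed in human cells, the alanines weaken LC3B binding yet leave function and binding to four of six paralogs nearly normal, whereas the deletion weakens binding to all six. Whether your adaptor does likewise has to be measured.

2. Test both against the whole family, which in worms means LGG-1 and LGG-2. This step matters most, because normal lifespan could reflect binding to the partner you skipped.

3. Include wild type, GFP alone beside the GFP-tagged baits, a known binder and 5% inputs. Normalize to input and recovered bait, and repeat, so that poor expression cannot pass for poor binding.

4. Check abundance, localization and any ATG8-independent activity, since losing ten residues could shorten life through unrelated damage.

5. Start survival assays with an allele that binds much less to every partner of the wild type. If neither passes, search for another motif. If both pass, use the alanine allele.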